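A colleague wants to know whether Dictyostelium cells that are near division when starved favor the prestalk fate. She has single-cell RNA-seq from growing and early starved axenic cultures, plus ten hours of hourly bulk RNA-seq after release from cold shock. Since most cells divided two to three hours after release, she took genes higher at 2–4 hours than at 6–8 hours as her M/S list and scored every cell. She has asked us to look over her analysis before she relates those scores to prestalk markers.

The list needs rebuilding first, because it could turn her conclusion about fate backward. Transcripts peak before cells visibly divide. By 3 hours, G2 growth genes are already at their height, while the M/S markers of unperturbed cells tend to peak at 5–7 hours, overlapping her reference. Her high scorers may therefore be growing G2 cells. Shifting to 1 hour would not rescue the list, since few of the usual M/S markers rise then. She should use the hours before the second division, which comes near 8 hours.

1. Provisionally label 5–7 hours M/S and 3 hours G2. Exclude 0–2 hours from the contrast.

2. Convert each adequately detected gene to percentages of its summed normalized expression over time. Retain genes whose maximum exceeds their median by more than 1.5 median absolute deviations, and group them by peak hour.

3. Cluster the growing single cells independently and take markers with AUC above 0.8. Look for a cytokinesis cluster and one rich in translation and oxidative phosphorylation.

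4. Run a hypergeometric test of each marker set against each hourly group, with genes measured in both datasets as background. Set the final windows from these overlaps. Annotation alone would mislead her, because the 1-hour group also looks mitotic.

5. Keep genes that peak in the M/S window and are significantly higher there than in the reference. Confirm that they rise before the second division, fall afterward and are not mainly ribosomal, then rescore the cells.

The timings rest on little evidence, and this contrast has not been benchmarked as a classifier. She should check it with a PCNA reporter if possible, since the clusters that chose the windows cannot validate them. When she turns to fate, she should remember that high scorers probably include late G2, and that glucose-deprived cells can express these genes while apparently stalled.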